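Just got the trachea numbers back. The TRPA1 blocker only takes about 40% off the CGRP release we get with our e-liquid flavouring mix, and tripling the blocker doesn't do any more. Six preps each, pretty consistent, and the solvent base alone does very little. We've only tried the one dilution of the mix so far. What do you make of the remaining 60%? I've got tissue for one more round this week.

The plateau suggests that the remaining 60% is largely independent of TRPA1. My first bet is TRPV1, which concentrated flavourings can activate, followed by nonspecific tissue damage or calcium release from internal stores. Concentrated lidocaine can bypass both channels in sciatic nerve, partly through those stores, though your mix may differ. If it contains nicotine, nicotinic receptors are also a strong candidate.

This week, compare the mix alone, with TRPA1 blocker, with both that and a TRPV1 blocker (such as 10 µM BCTC), and in calcium-free buffer with EGTA. Further block implicates TRPV1, while release without calcium suggests internal stores, damage or assay interference. With nicotine present, add a mecamylamine group.

Save some tissue for a tenfold more dilute mix, with and without TRPA1 blocker. A larger percentage block there would suggest that your current concentration recruits a second route. Also spike the mix into CGRP standards, which checks for interference without costing tissue.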